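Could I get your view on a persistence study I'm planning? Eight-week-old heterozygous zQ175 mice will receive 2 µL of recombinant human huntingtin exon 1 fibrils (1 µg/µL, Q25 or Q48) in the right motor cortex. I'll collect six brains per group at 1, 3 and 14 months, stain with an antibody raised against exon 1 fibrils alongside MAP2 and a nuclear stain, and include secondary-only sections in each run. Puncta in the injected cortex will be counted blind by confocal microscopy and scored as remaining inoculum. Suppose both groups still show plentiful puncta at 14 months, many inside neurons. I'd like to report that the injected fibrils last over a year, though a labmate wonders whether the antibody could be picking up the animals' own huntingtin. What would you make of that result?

An injected fibril spends its first minutes to hours spreading from the needle track and sticking to membranes. Over the following days, it may drain away, be engulfed by microglia or enter a neuron. Much of the internalised material goes to lysosomes, but any that reaches the cytosol meets a continuous supply of mutant huntingtin, because the zQ175 allele carries human exon 1 with a greatly expanded repeat. Both Q25 and Q48 fibrils can recruit this protein. As they grow and fragment, aggregates can persist even after every injected molecule has been degraded.

Meanwhile, neurons that never meet a fibril make aggregates of their own. Heterozygous zQ175 mice normally have abundant inclusions, including in cortex, by 14 months. An antibody against exon 1 fibrils should be expected to recognise these, so host protein could easily account for all the late puncta. Secondary-only sections cannot reveal this, because the primary antibody would be binding a real target. Nor does the Q25 group help, since it has the same genotype.

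The labmate's objection therefore holds. The result would show huntingtin aggregates at 14 months, probably mostly host-derived, and would not establish that the inoculum survived. Vehicle-injected zQ175 mice would measure spontaneous aggregation, although any excess over them could reflect seeding. Testing persistence requires a marker unique to the inoculum, such as a covalent label or isotope, with confirmation that it remains in aggregated huntingtin. Injected wild-type littermates would show how long the fibrils last without a supply of expanded protein.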